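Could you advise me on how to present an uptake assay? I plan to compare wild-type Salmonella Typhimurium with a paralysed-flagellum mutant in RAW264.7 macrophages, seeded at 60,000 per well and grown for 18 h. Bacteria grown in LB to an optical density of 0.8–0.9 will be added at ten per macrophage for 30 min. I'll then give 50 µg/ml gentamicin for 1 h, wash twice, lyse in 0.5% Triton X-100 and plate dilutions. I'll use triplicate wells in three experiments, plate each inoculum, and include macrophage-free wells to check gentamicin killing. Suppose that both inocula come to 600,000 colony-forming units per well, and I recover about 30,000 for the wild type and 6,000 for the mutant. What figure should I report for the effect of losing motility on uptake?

Recovery is 30,000 out of 600,000, or 5%, for the wild type and 6,000 out of 600,000, or 1%, for the mutant. Macrophage growth over 18 hours may put the true ratio below ten bacteria per cell, but it affects both strains equally and does not enter these percentages.

One concern is unequal macrophage death. Late-log Salmonella express SPI-1 and can trigger pyroptosis, which exposes internalised bacteria to gentamicin or loses them in the washes. To create the whole difference, however, the mutant would have to lose about 80% of its infected cells while the wild type lost almost none. That is implausible in this short, modest-dose infection. Both strains make flagellin, and the wild type makes more contacts, so any excess killing should fall on the wild type and slightly understate the difference.

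The other consideration is what uptake includes. Without centrifugation, swimming bacteria reach the monolayer readily, whereas paralysed ones settle only a fraction of a millimetre in 30 minutes, as a rough estimate. Fewer encounters could explain much or all of the deficit. That is a real consequence of losing motility, so it belongs in the result. It would become a confounder only for a claim about engulfment after contact, which would need a comparison with both strains spun onto the cells.

Report about a fivefold reduction in uptake, meaning that the mutant reaches 20% of the wild-type level, an 80% decrease. Show the underlying 5% and 1% of inoculum, with the ratio and its uncertainty calculated from the three experiments. Describe the measurement as gentamicin-protected colony-forming units after a 30-minute infection without centrifugation.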